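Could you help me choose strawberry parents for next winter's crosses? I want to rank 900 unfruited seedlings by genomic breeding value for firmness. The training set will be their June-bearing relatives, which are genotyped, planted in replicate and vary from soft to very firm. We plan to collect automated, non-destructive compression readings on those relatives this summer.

First, add trained assessors' nine-point skin and flesh scores, taken on the same berries after compression. Your ranking depends on the training trait, and in families like these, scores capture genetic signal that a compression tester misses, even though the two correlate.

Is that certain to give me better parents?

No. The advantage isn't established for other populations or testers. Estimate each trait's heritability from your replicates, and correlate its genomic predictions with held-out genotype means. Rank the seedlings on the two score models unless compression does as well on both measures.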